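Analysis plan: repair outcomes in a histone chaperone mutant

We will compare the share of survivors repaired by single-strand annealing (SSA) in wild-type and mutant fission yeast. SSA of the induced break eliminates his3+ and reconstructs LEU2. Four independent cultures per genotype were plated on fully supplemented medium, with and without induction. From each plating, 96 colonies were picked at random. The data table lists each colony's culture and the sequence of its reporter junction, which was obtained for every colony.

Outcome classes will be counted as recorded. SSA can be undercounted in chromatin mutants when it is inferred from growth without leucine, because a colony with reconstructed LEU2 may fail on the replica. In that design, double negatives need genotyping before they are assigned. Here the colonies came from nonselective medium and every call rests on a junction sequence, so marker expression plays no part and no reclassification is needed.

For each culture, we will divide the number of SSA colonies by the number picked and correct for SSA products already present in the matched uninduced sample. End-joining junctions and parental sequences will be tabulated separately.

The culture is the unit of replication. We will compare genotypes by binomial regression, allowing for extra variation between cultures, and report the difference in SSA share with a 95% confidence interval. Every culture will be shown in the figure.

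Survival will be reported separately as induced plating efficiency divided by uninduced plating efficiency. Conclusions will concern the final outcome among survivors.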